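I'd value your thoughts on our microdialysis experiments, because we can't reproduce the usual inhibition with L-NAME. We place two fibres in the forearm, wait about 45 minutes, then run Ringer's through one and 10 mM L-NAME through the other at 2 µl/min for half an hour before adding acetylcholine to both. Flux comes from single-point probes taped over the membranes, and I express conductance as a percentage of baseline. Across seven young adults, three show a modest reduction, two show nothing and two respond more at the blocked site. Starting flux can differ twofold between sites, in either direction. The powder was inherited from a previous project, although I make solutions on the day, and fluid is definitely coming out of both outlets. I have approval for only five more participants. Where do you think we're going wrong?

My best bet is that unequal baselines, inflated by insertion trauma, are obscuring the inhibition. A twofold baseline difference makes identical responses look twofold different, and L-NAME can lower baseline, exaggerating the percentage rise. In priority order, I would do the following.

1. Normalise to maximum conductance. Finish with 28 to 56 mM sodium nitroprusside and local heating to 43 °C until flux plateaus. Report absolute conductance too.

2. Wait 60 to 90 minutes after insertion, longer if flux is still falling. Hold both sites at 33 °C.

3. Maintain the block. Pretreat for 45 to 60 minutes and include 10 mM L-NAME in that site's acetylcholine solutions. Your flow rate is fine.

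4. Buy fresh L-NAME and store it dry and frozen, since it can hydrolyse.

5. Run several acetylcholine concentrations, such as 0.01 to 100 mM in tenfold steps. Other dilator pathways contribute, so expect only partial inhibition.

Before booking anyone, replot your seven as absolute conductance. More consistent inhibition would implicate normalisation.

If your approval allows, test the block in the next participant with local heating to 39 °C, whose plateau depends strongly on nitric oxide. Clear inhibition confirms drug activity and delivery, and gives you a fallback stimulus. Analyse the revised sessions separately from the first seven.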